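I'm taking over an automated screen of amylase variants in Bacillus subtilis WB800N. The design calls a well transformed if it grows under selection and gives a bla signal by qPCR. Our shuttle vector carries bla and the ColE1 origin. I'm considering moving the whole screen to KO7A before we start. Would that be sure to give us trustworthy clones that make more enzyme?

No, because a yield gain from switching isn't established. Still, I can't keep the present design. WB800N carries chromosomal bla and ColE1 DNA, so untransformed cells score positive by qPCR too. Our vector may also recombine there, producing resistant wells without free plasmid.

KO7A has no known vector remnants, which makes it a sensible first choice. Staying put would mean new primers, plus uncut and digested minipreps before banking.

I'll switch, verify that untransformed KO7A gives no signal, and check for shared sequence. If there is any, I'll confirm free plasmid before banking hits.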